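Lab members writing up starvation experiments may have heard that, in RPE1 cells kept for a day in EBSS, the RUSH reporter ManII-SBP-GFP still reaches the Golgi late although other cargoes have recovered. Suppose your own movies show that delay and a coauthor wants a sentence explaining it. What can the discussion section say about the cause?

1. State the pattern firmly. ManII-SBP-GFP stays delayed, while Golgi arrival of SLF-released ss-DsRed and accumulation of endogenous ERGIC-53 at new peripheral sites return to about fed rates. This argues against a lasting general export defect.

2. Offer two possible causes. Starvation may slow biotin-triggered release, or ManII export may really remain slow. The two reporters differ in cargo, retention and trigger at once, and the ERGIC-53 assay also has a different readout, so the disagreement isolates none of these.

3. Do not cite agreement among RUSH cargoes as settling it, because they all require biotin uptake and unhooking.

4. To say more, repeat the fed and starved measurements with much more biotin. If the gap closes, release was limiting.

5. If the gap persists, put ManII in the SLF system. A delay that follows the cargo points to a transport defect, and one confined to RUSH points to the assay.

6. Without those tests, write: "The persistent delay is specific to this cargo or assay and could reflect slower release or slower ManII transport."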